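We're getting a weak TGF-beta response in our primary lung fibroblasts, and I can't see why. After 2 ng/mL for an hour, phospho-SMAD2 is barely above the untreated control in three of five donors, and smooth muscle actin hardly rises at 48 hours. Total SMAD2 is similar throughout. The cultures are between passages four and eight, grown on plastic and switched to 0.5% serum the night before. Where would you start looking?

I would first check whether the untreated cells are already activated. Lung fibroblasts on stiff plastic drift toward myofibroblasts with passage and activate their own TGF-beta, which shrinks the fold response. Run untreated lysates from all five donors on one blot. High basal phospho-SMAD2 and smooth muscle actin in the poor responders would support this, while low levels would point toward weak stimulation.

Next, compare one good and one poor donor at matched passage and about 70 to 80% confluence. Give 0, 0.5, 2 and 10 ng/mL of fresh TGF-beta1 for an hour, and include an unstimulated well treated overnight with 10 µM SB431542. If the inhibitor markedly lowers the baseline, autocrine signaling is contributing. Go back to passage three or four and replace the conditioned medium a few hours before stimulation. You can also pretreat with the inhibitor, provided you wash it out thoroughly.

If the baseline is low and fresh ligand or a higher dose restores the response, suspect lost potency, which could leave only your most sensitive donors responding. TGF-beta sticks to tubes, so reconstitute it as directed, usually in 4 mM HCl with 0.1% BSA, and freeze single-use aliquots.

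If even 10 ng/mL does little, see whether the poor responders are your oldest or densest cultures. Large, flat, slowly dividing cells suggest senescence and call for an earlier vial. Test for mycoplasma too. If clean, early cultures still fail, compare TGFBR1 and TGFBR2 expression and check the donors' disease status, since the difference may be real. If receptor totals match, consider surface biotinylation of unstimulated cells, because added ligand reaches only the surface pool, which could still differ.

For the next run, add SERPINE1 qPCR at 6 to 24 hours, which usually gives a wider window than actin, and extend the actin measurement to 72 hours. If basal actin stays high, try a week or so on collagen-coated hydrogels of around 1 to 2 kPa, starting with the earliest cells you have because prolonged growth on plastic is only partly reversible.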